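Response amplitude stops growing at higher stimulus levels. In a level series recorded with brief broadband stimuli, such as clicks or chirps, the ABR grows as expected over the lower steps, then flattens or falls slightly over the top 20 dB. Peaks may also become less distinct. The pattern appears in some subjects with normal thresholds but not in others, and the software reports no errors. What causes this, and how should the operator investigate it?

This is usually normal cochlear behaviour, especially with chirps. A fixed chirp compensates for cochlear delays at low to moderate levels. At high levels, its early low frequencies also excite the base, probably out of step with the high frequencies that follow, so synchrony falls and peaks shrink or blur. The level at which this begins varies between people. Click responses can plateau too, but a clear fall is less expected.

Repeat the top three levels with both clicks and chirps in an affected subject, in mixed order, at about 11 per second with two runs each.

- If only the chirp response falls, spread of excitation is the likely cause. Use a level-specific chirp or clicks above about 60 dB nHL. If the chirp is bass-weighted, also compare a spectrally flat one, since extra low-frequency energy tends to increase the basal loss.
- If traces get noisier or fail to replicate, suspect muscle tension or the postauricular reflex at around 10 to 15 ms. Support the head, use earlobe electrodes and average longer.
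- If early peaks are distorted, clamp the insert tube. Anything remaining is electrical artefact, so separate the transducer from the leads and alternate polarity.
- If both stimuli plateau at the same setting across subjects, check for output clipping with a coupler and oscilloscope.

A plateau with normal click latencies needs no further action. Reproducible click rollover with a prolonged I to V interval or marked asymmetry warrants audiological and otological assessment.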